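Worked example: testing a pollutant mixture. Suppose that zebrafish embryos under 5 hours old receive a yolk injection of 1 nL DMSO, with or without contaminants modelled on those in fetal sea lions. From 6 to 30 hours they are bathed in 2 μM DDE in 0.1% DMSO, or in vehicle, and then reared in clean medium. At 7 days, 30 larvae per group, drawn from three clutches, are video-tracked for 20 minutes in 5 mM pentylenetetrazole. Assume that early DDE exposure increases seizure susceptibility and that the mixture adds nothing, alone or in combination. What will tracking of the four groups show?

The tracker sees movement, so I need to ask how faithfully movement will report seizures. Pentylenetetrazole reduces GABA-A inhibition, producing faster swimming, then whirling bursts, and eventually convulsions with loss of posture. A more susceptible larva could travel less if it spent much of the recording on its side. That would matter with a near-maximal challenge, but 5 mM is below the roughly 15 mM commonly used to drive full seizures. Over 20 minutes I expect room for an increase, and the time course and videos would reveal any late collapse.

I also wonder whether the injection could change the response. One nanolitre in a yolk of very roughly 200 nL is about 0.5% DMSO, which then disperses and washes out over the week before testing. Puncture may kill or deform some embryos, but all four groups receive the same puncture and solvent. To hide the DDE effect, the injection would have to leave otherwise normal survivors nearly unresponsive or already maximally responsive, and neither seems likely. An uninjected group would measure any baseline shift, but these comparisons don't depend on it.

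If DDE did nothing, I would see four overlapping rises in activity after pentylenetetrazole. DDE persists in lipid, so some will remain at seven days and could conceivably affect ordinary swimming. That limits any claim that the effect is purely developmental, but general hyperactivity would be a poor mimic of abrupt, high-speed seizure bouts.

Under the stated assumptions, I expect the four groups to fall into two pairs. Vehicle-only and mixture-only larvae will show similar drug-induced activity. DDE-only and DDE-plus-mixture larvae will both respond more strongly, with more high-speed bouts, greater distance travelled and probably earlier onset, and will resemble each other. Tracking should show a DDE effect, with no mixture effect and no interaction.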